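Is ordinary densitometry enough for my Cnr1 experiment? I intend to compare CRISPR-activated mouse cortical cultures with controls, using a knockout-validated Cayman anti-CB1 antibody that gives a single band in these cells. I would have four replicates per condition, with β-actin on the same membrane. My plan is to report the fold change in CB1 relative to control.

Western blot data arise when an antibody binds proteins that have been separated by size, so the bands you get depend on the antibody as well as the sample. Trouble starts when there are several bands and they respond differently. The Immunogenes CB1 antibody does this after Cnr1 activation in cultured neurons, with a faint 45 kDa band increasing and a dominant 33 kDa band showing no clear change. Results with it differ between labs, so its users should check each band in their own samples.

Your validated antibody gives one band, however. You have no wrong band to pick and no steady signal to dilute a rising one. The Cayman antibody also detects the increase in activated cultures, so your plan is sound.

Choose a load and exposure within the linear range, as for any quantitative blot. Subtract background, divide CB1 by β-actin in each lane, and divide those ratios by the control average. Report that single fold change with the spread across your four replicates.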